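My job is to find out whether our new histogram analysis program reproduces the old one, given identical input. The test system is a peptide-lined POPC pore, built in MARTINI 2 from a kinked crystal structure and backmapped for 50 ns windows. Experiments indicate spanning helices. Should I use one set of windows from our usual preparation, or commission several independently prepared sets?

One preparation makes me pause, because a steady answer can conceal dependence on how things began. Copying a kink into MARTINI can leave U-shaped peptides that survive backmapping and raise a converged-looking profile by tens of kJ/mol. Findings differ among labs, so anyone quoting the energy should check for those shapes.

They may well turn up here. But to mislead me, they would have to affect the quantity I'm reporting, which is the difference between two programs reading the same files. Any conformational bias goes equally into both, and two correct programs must still agree.

One usual set will do, kink and all. I'll discard the same first 10 ns, match the bins, temperature and tolerance, zero both profiles at the same point, and subtract them.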